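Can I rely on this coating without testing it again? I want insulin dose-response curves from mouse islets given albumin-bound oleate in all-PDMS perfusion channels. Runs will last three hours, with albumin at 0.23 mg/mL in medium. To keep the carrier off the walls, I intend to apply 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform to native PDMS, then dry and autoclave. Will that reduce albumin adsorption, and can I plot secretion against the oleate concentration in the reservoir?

Yes, it will reduce albumin adsorption, and you needn't demonstrate that again. Your polymer, surface, albumin concentration and run length are all within the conditions where it works. Keep the chloroform in the recipe, because channels coated from ethanol alone can go on collecting albumin just as uncoated ones do. Autoclaving the dry chip at 120 °C for 20 min is fine too.

Do the coating in a fume hood, since chloroform is toxic. It also swells PDMS, so rehearse a brief contact on a spare chip and look for warping or lifted bonds. Get the device completely dry before it meets any islets.

Your dose axis is a separate matter. Less albumin on the wall doesn't tell you how much oleate arrives. Fatty acids exchange on and off their carrier, and PDMS can take up small hydrophobic molecules. Run your solutions through a coated chip without islets, at the planned flow rate, and assay oleate in the effluent. Go ahead with your coating, and plot insulin secretion against those delivered concentrations.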